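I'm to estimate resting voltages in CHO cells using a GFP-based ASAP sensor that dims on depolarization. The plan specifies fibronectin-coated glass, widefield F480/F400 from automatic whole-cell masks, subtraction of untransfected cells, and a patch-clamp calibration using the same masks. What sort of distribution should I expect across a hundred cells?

I'd be assigning a whole signal to one source, with a blank that may lack the others. That usually overcounts. I remember that acidification credited to maximum glycolysis partly persists without sugar, for uncertain reasons, despite standard corrections.

My extra source could be internal sensor. With rEstus in HEK293T cells, voltage-insensitive compartments can hide at 480 nm and light up at 400 nm, probably through acidity. If CHO cells behave similarly, calibration will absorb the average, leaving an exaggerated spread with the most affected cells falsely depolarized.

Subtracting cells that have no sensor can't repair that. I'll inspect the 400 nm images and test whether including the interior lowers the ratio. Then I'll build the calibration and distribution from thin membrane bands located at 480 nm, clear of internal spots, using identical pixels in both channels.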